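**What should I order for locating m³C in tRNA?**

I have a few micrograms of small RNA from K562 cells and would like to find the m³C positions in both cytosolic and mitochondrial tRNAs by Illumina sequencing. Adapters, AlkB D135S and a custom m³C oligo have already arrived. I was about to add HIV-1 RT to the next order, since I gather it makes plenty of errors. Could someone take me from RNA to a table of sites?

**Best answer**

Order ProtoScript II. People pass it over because they expect an M-MuLV derivative to stall, but it gets through m³C well and leaves a strong mismatch signal. You can expect fewer stops than with HIV-1 RT and slightly more mutations than with either that enzyme or the m¹A-evolved RT-1306. Errors on ordinary bases and success at m¹A are unreliable guides to m³C.

1. Spike your oligo into the RNA, then ligate the 3′ adapter.
2. Give about two-thirds of the product two hours with AlkB D135S at 25 °C. Split the remainder into untreated replicates.
3. Run ProtoScript II in the buffer it comes with, adding **1 mM dNTPs and 10 mM DTT, for one hour at 42 °C**. For tRNA, continue for 16 hours at 35 °C. Whether that extra time helps is unsettled, so compare an aliquot without it if you can.
4. Attach the second adapter to the cDNA, which preserves truncated copies, then amplify and sequence.
5. Sort oligo reads into those stopping before the site, those stopping just after copying it and those reading through. Score the reaction as mutated read-through reads divided by all three groups together.
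6. For every cytidine, divide non-C calls by coverage. Most changes should be C-to-T. Then compute AlkB sensitivity as 1 − (treated rate / untreated rate).
7. Keep positions with at least 20 reads, 20% mutation and 50% sensitivity, tuning these limits against unmodified cytidines and replicate agreement.

Look first at position 32 of the serine and threonine tRNAs, where AlkB should erase most of the signal. Your oligo may retain some because deprotection can turn m³C into m³U. Anything new remains a candidate until confirmed another way.

The evidence behind the enzyme ranking covers only one sequence context, and the HIV enzymes might improve with more free magnesium. Step 5 lets you check that yourself.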